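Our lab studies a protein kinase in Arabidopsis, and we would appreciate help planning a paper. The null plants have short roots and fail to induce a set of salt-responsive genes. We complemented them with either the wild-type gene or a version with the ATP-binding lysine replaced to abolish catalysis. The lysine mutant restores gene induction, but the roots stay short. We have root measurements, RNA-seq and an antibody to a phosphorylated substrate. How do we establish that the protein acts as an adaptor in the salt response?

First find out whether your mutant is inactive. Short roots cannot establish that, because root growth may demand more activity than gene induction does. Mammalian LKB1 illustrates the risk. Its lysine mutant K78I, widely called kinase-dead, reportedly retains around 10% activity and can restore transcription and anti-PD-1 sensitivity while appearing null for tumor growth. Inactive D194A leaves transcription looking like the knockout, which points to a small catalytic requirement. Your mutant may or may not leak, so test it as follows.

1. Mutate the magnesium-binding aspartate to make a candidate inactive allele. Select lines with protein levels matching your wild-type and lysine-mutant lines, and grow them beside nulls carrying empty vector.

2. Blot for the phosphorylated substrate in every genotype, using empty vector as the baseline. Mix wild-type extract into null extract to show that signals below 10% of normal are visible. Otherwise, a blank lane tells you little.

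3. Score roots and gene induction separately as (mutant − empty vector)/(wild type − empty vector). Use log expression for genes that the wild-type transgene clearly alters. A score near one can reflect a saturated response to a weak enzyme.

4. Compare the alleles. If the lysine mutant is partly active and is the only mutant to restore induction, low activity probably suffices. A trait restored by neither probably needs more. Induction restored by both, with one verified as inactive, supports your adaptor model.

5. Confirm normal localization and partner binding for any allele that fails, since a damaged protein could also lose an adaptor role. If a constitutively active substrate is available, its rescue of the null would further support catalysis.

If the lysine mutant proves inactive in your plants, your original reading is reasonable. If it leaks, describe it as hypomorphic and present different activity thresholds as an inference.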